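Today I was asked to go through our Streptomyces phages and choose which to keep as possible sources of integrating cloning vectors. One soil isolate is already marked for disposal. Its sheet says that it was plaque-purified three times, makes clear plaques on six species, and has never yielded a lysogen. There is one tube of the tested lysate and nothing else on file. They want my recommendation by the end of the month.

Discarding it assumes that the sheet describes one phage, but those observations were made on a tube. Three pickings can leave two phages together. A lytic companion could kill the lysogens of exactly the temperate phage we want, and supply some of those six hosts too.

So I need this tube sequenced and assembled de novo first. I'll read every well-covered contig, checking odd joins and mixed bases, before hunting for integrases. I'll also book the electron microscope and see whether capsids and whole tails from many intact particles fall into groups.

If I get two genomes and two shapes, the longer tape measure gene should go with the longer tail, in roughly the same ratio. I'll pencil that in only if the gap clearly beats my scatter.

Then I need genome-specific PCR on plaques from all six species, plus uninfected lawns, to learn what grows where. If the stock is mixed, I'll try separating it on different hosts, verify each member, and repeat the lysogeny tests. For now, the tube stays.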